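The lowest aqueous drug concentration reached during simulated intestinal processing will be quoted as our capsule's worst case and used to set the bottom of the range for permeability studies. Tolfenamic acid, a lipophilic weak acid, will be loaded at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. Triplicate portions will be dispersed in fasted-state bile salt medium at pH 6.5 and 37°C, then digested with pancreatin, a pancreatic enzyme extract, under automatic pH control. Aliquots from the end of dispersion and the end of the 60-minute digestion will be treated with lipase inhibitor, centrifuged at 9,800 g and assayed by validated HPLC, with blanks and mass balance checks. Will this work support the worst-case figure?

Two samples will capture the lowest concentration only if it falls at one of those two moments, so we need to consider what happens between them.

At 90% saturation, the formulation has little spare capacity. On dispersion, the ethanol and some surfactant move into the water, so the drug may already be supersaturated when we add pancreatin. Medium-chain glycerides then digest quickly, largely within the first several minutes. That removes the drug's solvent and can destabilise the droplets, sending drug into a precipitate or a separate oily layer.

Would that loss be permanent? If the drug simply crystallised towards a fixed solubility, the last sample would be the lowest. But the solvent keeps changing as residual oil is digested and its products join bile salts in mixed micelles and vesicles. Tolfenamic acid is also largely ionised at pH 6.5, which helps it move back into the aqueous phase. Drug lost early could therefore return by 60 minutes, leaving two reassuring values on either side of a trough. Mass balance would not reveal this, because all the drug would still be accounted for.

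Other sources of error look smaller. Released fatty acids could lower the pH and suppress ionisation, but automatic titration prevents that. Digestion continuing in the aliquots would blur their timing, but the inhibitor deals with it. The stomach could be harsher on a weak acid, although that lies outside a figure explicitly limited to intestinal processing.

As designed, then, the work gives us only an upper bound on the minimum. We can be sure of that limitation, while an actual dip is plausible rather than certain. We should run the same experiment with extra aliquots at about 2, 5, 10, 15, 30 and 45 minutes of digestion, separating each promptly, and take the worst case from the whole curve. Otherwise, we risk starting the permeability range above concentrations that the capsule really produces.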